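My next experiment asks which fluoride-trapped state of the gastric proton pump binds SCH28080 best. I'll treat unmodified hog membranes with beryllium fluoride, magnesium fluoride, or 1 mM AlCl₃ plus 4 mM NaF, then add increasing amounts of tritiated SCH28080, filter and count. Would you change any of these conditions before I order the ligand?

Your signal comes from tritium on a filter, with no dye involved. That aluminum recipe raises concern in FITC experiments, where it causes a big fluorescence drop of doubtful conformational meaning. It gives usable results in antagonist binding.

For each state, measure total binding and subtract the counts remaining with excess unlabeled competitor. Match protein, pH and temperature, allow binding to equilibrate, and fit the saturation curves for affinity and capacity. Those values will describe the pump with SCH28080 bound. Order the ligand and keep all three conditions.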